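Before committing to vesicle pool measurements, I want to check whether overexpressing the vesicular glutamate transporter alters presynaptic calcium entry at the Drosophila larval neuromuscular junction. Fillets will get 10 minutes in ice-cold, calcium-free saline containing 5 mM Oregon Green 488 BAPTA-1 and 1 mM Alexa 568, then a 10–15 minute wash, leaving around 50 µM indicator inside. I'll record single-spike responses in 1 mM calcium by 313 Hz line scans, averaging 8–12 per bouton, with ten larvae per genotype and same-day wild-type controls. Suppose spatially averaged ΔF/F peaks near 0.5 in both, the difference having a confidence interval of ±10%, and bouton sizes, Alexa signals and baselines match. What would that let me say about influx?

Matching transients, with matching bouton size, loading and baseline, point to unchanged calcium entry per spike. Saturation could hide a difference if both peaks sat near the dye's ceiling. However, from typical resting calcium, this indicator can reach a ΔF/F of roughly 1.5–2, so 0.5 leaves ample headroom. Dye beside open channels may saturate briefly, but contributes little to a bouton average. With the mild curvature of binding, your ±10% in fluorescence corresponds to roughly ±15% in calcium.

You could say that overexpression leaves single-spike influx in 1 mM calcium unchanged to within about that margin, and go ahead with the vesicle pool measurements.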